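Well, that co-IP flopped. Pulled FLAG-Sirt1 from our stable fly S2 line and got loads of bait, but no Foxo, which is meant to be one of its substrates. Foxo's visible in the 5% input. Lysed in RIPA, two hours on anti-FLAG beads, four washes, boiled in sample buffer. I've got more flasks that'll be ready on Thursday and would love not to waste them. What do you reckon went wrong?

My money's on the RIPA, since its SDS and deoxycholate can strip off a weakly bound substrate while leaving FLAG capture intact. On Thursday, lyse in 50 mM Tris pH 7.5, 150 mM NaCl, 0.3% NP-40 and 10% glycerol with protease inhibitors. Add Benzonase and 2 mM MgCl2 to release chromatin-bound protein. Keep the two-hour binding, then do three quick, cold washes in the same buffer.

The contact may also be too brief to survive, so crosslink half the cells. Wash them in PBS, give them 1 mM fresh DSP for 30 minutes at room temperature, and quench with 20 mM Tris for 15 minutes. Reducing sample buffer will cleave the crosslinks.

Finally, Foxo is largely cytoplasmic in well-fed cells and may rarely meet Sirt1. A few hours of serum starvation should encourage it into the nucleus. Running fed and starved cells, each with and without DSP, will show which change matters. Include crosslinked parental S2 cells as your negative control, and elute with 150 µg/mL 3xFLAG peptide to reduce background.

If you can spare a flask, give it 10 mM nicotinamide for 24 hours from Wednesday, since Foxo that's already deacetylated may bind poorly. It may not help in a fly co-IP, so compare with untreated cells, each against its own input.

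If everything is still blank, pull down Foxo and blot for acetyl-lysine after Sirt1 RNAi. A real substrate doesn't always co-IP.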